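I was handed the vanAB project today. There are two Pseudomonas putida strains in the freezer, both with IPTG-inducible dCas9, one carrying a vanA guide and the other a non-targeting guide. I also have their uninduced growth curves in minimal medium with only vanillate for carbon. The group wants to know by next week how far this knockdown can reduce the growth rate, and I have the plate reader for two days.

My instinct is to put IPTG in from the start. But these cells need VanAB to grow at all here, so repressing it during lag might simply hand the culture to the least repressed cells. That cause is speculative, yet letting growth begin first can cut the minimum rate almost in half again.

So I'll start washed, uninduced exponential cells at OD600 0.1 in 180 µL and read every 15 minutes. As soon as ln(OD) rises linearly, I'll add 20 µL of 2.5 mM IPTG.

How late is too late? Existing enzyme needs about three doublings to dilute, so I must induce below one eighth of the blank-corrected plateau. The old curves will give me that ceiling.

The response will be delayed, so I'll run for at least 24 hours and find the minimum from sliding-window slopes of log corrected OD. I'll compare it with the pre-induction rate and the induced control at similar density.

I can't assume a benefit known from one guide transfers to mine. Some wells will get IPTG at inoculation, and others will test glucose rescue.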